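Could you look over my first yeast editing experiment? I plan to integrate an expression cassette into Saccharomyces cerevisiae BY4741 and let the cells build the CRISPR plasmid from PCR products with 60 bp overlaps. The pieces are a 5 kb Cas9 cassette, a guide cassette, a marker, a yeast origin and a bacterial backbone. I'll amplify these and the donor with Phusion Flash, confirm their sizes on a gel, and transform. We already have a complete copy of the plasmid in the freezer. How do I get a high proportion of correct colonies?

A colony appears on your selective plate whenever a cell builds a plasmid containing the marker and yeast origin. Other pieces can be left out, and in BY4741 those omissions account for more unedited colonies than PCR mutations do. Your Cas9 piece is the one to watch. Made with Phusion Flash, it assembles poorly, and a gel cannot tell you whether its overlaps are intact.

1. Order primers of about 20 nucleotides matching the outermost ends of each plasmid piece. Your original tailed primers will not serve, since they amplify a piece whether or not it carries its overlaps.
2. Purify and dilute each piece, then re-amplify it with its short primers. Run your complete plasmid and a no-template blank alongside.
3. Read the controls first. If the plasmid gives no product or the blank gives one, fix the test.
4. If both the plasmid and the piece amplify, the piece passes. If only the plasmid does, it fails. Expect Cas9 to fail and the others to pass.
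5. After a failure, remake the plasmid pieces with PrimeSTAR GXL and retest. This matters most, as it raises the edited fraction about 1.5-fold despite the enzyme's higher listed error rate. Do not expect padded primers or a split cassette to help. If you cannot run the test, use GXL for all plasmid pieces from the outset. The donor can stay with Phusion Flash.
6. Transform 50 fmol of each plasmid piece and 500–1000 ng of each donor piece using lithium acetate, PEG and 45 minutes at 42 °C.
7. Genotype colonies and divide the number edited by the total screened. Some incomplete plasmids arise even when every piece passes.

If that fraction stays low, run PCR across the plasmid junctions in unedited colonies. Try remaking any piece that is repeatedly absent, or turn to the guide, donor and locus if the plasmids are whole.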